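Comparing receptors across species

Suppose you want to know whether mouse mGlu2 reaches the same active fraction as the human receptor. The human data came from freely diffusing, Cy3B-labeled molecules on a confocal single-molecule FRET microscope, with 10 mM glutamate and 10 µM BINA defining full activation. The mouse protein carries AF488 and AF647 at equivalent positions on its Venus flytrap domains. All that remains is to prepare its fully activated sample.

Reusing the human recipe could bury bursts and lower apparent FRET, mimicking a species difference, because BINA adds fluorescent background under 488 nm excitation. For AF488, reduce BINA from 10 µM to 1 µM and keep glutamate at 10 mM. This dose should leave bursts distinguishable while fully reorienting the domains. Background subtraction alone cannot restore lost bursts. The evidence for this background is qualitative, so measure protein-free buffer with and without BINA. Since the species differs, also confirm that both doses give equal active fractions on a green-excited mouse reorientation sensor.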